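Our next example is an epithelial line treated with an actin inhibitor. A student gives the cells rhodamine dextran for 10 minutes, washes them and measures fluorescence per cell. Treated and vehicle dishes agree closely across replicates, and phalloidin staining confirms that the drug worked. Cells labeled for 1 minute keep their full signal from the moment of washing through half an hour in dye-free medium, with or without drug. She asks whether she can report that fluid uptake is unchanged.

Before we answer her, recall when a result like this deceives us. What you see in a cell is whatever came in minus whatever went back out. Some cells, such as Drosophila S2R+, return well over a third of their internalized fluid within five minutes. Latrunculin A slows that return along with entry, so treated cells take in less, keep more, and end up resembling controls. In that setting you need a one-minute pulse and a separate efflux measurement before you interpret a null.

Now look at what her labeled cells do in clean medium. They hold on to everything, including freshly internalized dye, for three times the length of her pulse, and they do so in both conditions. There is no appreciable exit for the drug to block. Her signal is therefore simply the entry rate multiplied by time.

So she should keep her ten-minute pulse and analyze it in the ordinary way. She subtracts background, compares the replicate means, and reports the treated-to-control ratio with its confidence interval. At this dose, the drug has no detectable effect on fluid uptake.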